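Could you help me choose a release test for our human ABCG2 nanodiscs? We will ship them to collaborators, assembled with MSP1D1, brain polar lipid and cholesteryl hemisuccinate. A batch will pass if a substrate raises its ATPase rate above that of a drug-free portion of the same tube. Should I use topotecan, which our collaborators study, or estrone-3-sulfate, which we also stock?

Protein concentration will vary between batches, but that cancels when both readings come from one tube.

What matters more is that the test equates health with acceleration. In a protein that cycles even when empty, a substrate accelerates turnover only if its own cycle outpaces the empty one, whose speed depends on the surroundings. Your discs make the empty cycle fast enough to overtake the topotecan cycle, so that drug would fail good batches.

Choose estrone-3-sulfate. Although topotecan stimulates ABCG2 in liposomes, it slows it in these nanodiscs, probably because its bulk hinders closure. The smaller estrone-3-sulfate still stimulates, so the high basal rate leaves room for your test. Use it at 50 µM, with 2 mM ATP and 10 mM MgCl₂ at 37 °C, beside drug-free and known inhibitor controls. Set the pass mark from independent disc reconstitutions, without borrowing the roughly fourfold rise expected in liposomes.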